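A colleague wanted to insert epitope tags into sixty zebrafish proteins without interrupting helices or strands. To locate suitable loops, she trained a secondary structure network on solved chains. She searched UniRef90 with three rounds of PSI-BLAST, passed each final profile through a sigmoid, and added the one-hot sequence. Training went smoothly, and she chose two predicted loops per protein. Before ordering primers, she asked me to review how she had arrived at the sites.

An order placed now could put some tags in helix or strand ends that were mislabeled as loop. Her sites depend on the residue predictions, and her inputs may be giving away a point or two of eight-state accuracy. By round 3, the search has recruited distant relatives whose local structure can differ, which probably dilutes the signal. Further rounds tend to make this worse. I recommended the following changes.

1. Search every full sequence, for training chains and targets alike, with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, writing profiles with `-out_ascii_pssm`. Without the last-round flag, the saved profile is one round behind.
2. Allow thousands of hits, since keeping only the top few weakens the profile. An inclusion E-value of 0.001 is a conventional start.
3. Verify on a few chains that two profiles appear. Where a search converges early, use its first profile twice.
4. Join both raw 20-column log-odds blocks to the one-hot encoding. Keeping round 1 is the central change. Avoid the percentage columns, which can cost a couple of points. Dropping the sigmoid preserves differences among strong scores, though that gain is small and less certain.
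5. Retrain, then compare the stack with each round alone and with her original input on validation chains. Compare raw and sigmoid scores too, using several seeds and bootstrapping over chains. Labs have had mixed results, so this check should decide. If many chains have few hits, try appending round 3 on a subset.
6. Evaluate once on chains below 25% identity to all training and validation chains, because a heavily reused validation set flatters accuracy.

She should then predict the zebrafish proteins again with the chosen model and reconsider any site that no longer falls well inside a loop.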